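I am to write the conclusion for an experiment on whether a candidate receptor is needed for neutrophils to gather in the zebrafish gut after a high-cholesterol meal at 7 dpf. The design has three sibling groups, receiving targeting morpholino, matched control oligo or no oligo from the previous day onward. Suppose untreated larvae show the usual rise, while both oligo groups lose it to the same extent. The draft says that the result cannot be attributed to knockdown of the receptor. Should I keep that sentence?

I would challenge that sentence if it rested on the belief that ordinary morpholino can't act in a larva without injection or a carrier. It can. Soaking 6 dpf zebrafish in 20 µM oligo for 24 hours, and on through a meal, gives partial gut knockdown that can be enough to block a response. If only the targeting group had lost the neutrophil rise, dismissing the result on delivery grounds would be a mistake.

Here, though, the matched control loses the response just as much. That oligo isn't directed at the receptor, so the effect doesn't depend on the targeting sequence. Comparing the targeting group only with untreated fish would hide this. The comparison that tests the gene is between the two oligos, and they don't differ.

Nor can I say that the receptor is unnecessary, because the controls leave no response against which to see its contribution. The draft's ordinary reading is correct. I'll keep the sentence, show all three groups and report the suppression as independent of the targeting sequence.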